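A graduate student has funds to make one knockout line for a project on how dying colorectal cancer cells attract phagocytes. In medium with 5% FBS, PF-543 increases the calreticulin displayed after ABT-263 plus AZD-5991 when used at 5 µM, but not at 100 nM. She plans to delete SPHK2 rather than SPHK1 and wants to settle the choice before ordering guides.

**1. Do her data justify choosing SPHK2?**

No. PF-543 is nonselective at 5 µM, and the failure at 100 nM is ambiguous. FBS carries sphingosine-1-phosphate (S1P), which activates receptors and can enter cells, potentially replacing what SphK1 would have produced.

**2. Which experiment should decide the order?**

She should plate for 24 hours, rinse, and titrate PF-543 in 5% delipidated FBS, with and without mimetics, running ordinary FBS in parallel. Each medium needs a submaximal stimulus. For delipidated serum, she can begin with 0.25 µM ABT-263 and 0.125 µM AZD-5991 for 20–24 hours. Enhancement is the combination signal divided by the mimetic-only signal in the same medium. If 100 nM now works, she should choose SPHK1. If micromolar doses remain necessary despite verified SphK1 inhibition, SPHK2 is reasonable, although an off-target action is possible.

**3. How should she validate the choice?**

She should assay the knockout in delipidated serum too, since external S1P could hide a deletion. The masking explanation has little direct support, so she should test whether albumin-bound S1P, matched to her ordinary medium, cancels the nanomolar response.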